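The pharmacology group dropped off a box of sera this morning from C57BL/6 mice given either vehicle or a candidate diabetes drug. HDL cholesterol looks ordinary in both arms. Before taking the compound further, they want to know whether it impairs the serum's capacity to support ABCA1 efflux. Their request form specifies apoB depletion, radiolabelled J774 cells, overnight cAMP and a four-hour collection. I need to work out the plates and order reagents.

How much signal could the drug actually take away? I would expect total efflux of around 10-12%, but with mouse serum only about 1 point of that is likely to be ABCA1, somewhere between 0 and 2. My instinct that the share is large comes from human serum and could be wrong severalfold. The compound could abolish the component and merely move the total from 11% to 10%. A small gain through other routes could hide even that, and I would wrongly reassure them.

So I need twice the wells they asked for. Half the labelled cells get 0.3 mM cpt-cAMP for 16-18 hours, and half go without. I'll add 0.4 volumes of 20% PEG 8000 to each serum, spin out the apoB lipoproteins, and dilute the supernatant to 2.8%, which corresponds to 2% serum. Every mouse goes on both sets of cells for four hours, in triplicate at minimum.

For each well I'll take 100 × medium counts / (medium + cell counts) and remove the matching serum-free blank. Induced minus uninduced is then my ABCA1 estimate. They will get that number in percentage points, along with the two totals.

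Noise is my real worry. The standard error is sqrt(s1²/n1 + s2²/n2), from the two standard deviations and well counts. If triplicates scatter by 0.5 points, I have 0.4 points of error on a 1-point signal. Some mice may come out negative, and they stay in, because dropping them would inflate the mean.

I'll run a pilot to see how many wells and mice it takes to detect a fraction of a point, counting each mouse once in the drug comparison. Lipid-free apoA-I goes on too, since a severalfold rise there shows that induction worked even when serum barely responds. The 0-2 range is thinly supported, so my own paired wells get the last word.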